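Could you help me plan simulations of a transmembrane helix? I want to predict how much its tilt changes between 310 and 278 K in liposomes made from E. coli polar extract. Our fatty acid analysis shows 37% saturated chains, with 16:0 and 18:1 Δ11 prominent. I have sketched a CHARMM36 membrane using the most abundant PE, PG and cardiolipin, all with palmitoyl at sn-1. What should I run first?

Tilt depends on thickness, so fix the membrane first. Yours is 50% saturated and lacks the minor chains that loosen packing, so it may thicken or gel when cold. Restore 37%, keeping the headgroup ratios, even if one lipid needs two kinked chains. Then replace 18:1 Δ11 with non-native oleoyl (18:1 Δ9), whose more central kink offsets the lost variety. Results vary between labs, so before inserting the helix, check area, thickness and tail order against a full-composition bilayer across your temperatures, with microsecond replicates at 278 K.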